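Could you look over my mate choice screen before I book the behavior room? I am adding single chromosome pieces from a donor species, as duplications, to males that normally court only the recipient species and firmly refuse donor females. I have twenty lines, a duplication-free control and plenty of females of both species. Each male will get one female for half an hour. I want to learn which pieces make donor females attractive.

Strong rejection probably rests on several redundant cues, so one piece can change preference while courtship of donor females stays at zero. Breed F1 hybrid females instead, and confirm that they carry the donor cue and are courted occasionally. Give half of each line's males an F1 female and half a recipient female. Look for lines that court F1 females more often than recipient females, against a background of lines that do the opposite. Keep that comparison within lines, because carrying a duplication can depress courtship generally and make ordinary lines differ from your control.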